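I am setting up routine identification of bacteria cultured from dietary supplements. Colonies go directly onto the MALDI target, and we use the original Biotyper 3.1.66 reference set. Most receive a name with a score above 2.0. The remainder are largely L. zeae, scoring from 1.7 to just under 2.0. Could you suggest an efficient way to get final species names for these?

Plan around L. rhamnosus as the likeliest answer. Although L. casei is nearer to L. zeae, starting there would probably waste a round, because L. rhamnosus can be miscalled despite its numerous database entries.

Begin with PCR selective for L. rhamnosus, including that species as the positive control and L. casei, L. paracasei and L. zeae as negatives. Assign the name once a separate assay agrees. That check matters because this ordering reflects experience at one site. Reassess it if you change libraries, adopt full extraction or test sources such as raw milk.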